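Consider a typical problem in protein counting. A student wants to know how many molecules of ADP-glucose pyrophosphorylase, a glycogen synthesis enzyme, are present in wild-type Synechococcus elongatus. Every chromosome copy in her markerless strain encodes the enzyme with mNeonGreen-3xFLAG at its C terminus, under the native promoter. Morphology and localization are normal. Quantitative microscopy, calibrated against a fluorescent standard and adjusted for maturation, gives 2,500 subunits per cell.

An accurate count of a fusion can still underestimate the native protein. In S. elongatus, this tag typically leaves about half the usual amount, even when the regulatory sequences are intact. Better calibration cannot help, because the protein really is scarcer. The required conversion is:

Wild-type copies = tagged copies / r.

Here r is the tagged-to-wild-type abundance ratio. With the working value of 0.5, the student should estimate about 5,000 subunits per cell.

This value has not been established across the proteome, and some proteins may be unaffected. For a firmer answer, grow roughly four matched cultures per strain and determine r by mass spectrometry of whole-cell lysates. Use native peptides common to both strains, and normalize to the bulk proteome, since binding partners may also be depleted. Exclude free fluorophore by western blotting.

Other organisms, tags and termini require their own ratios. The default is also unsuitable for Sec-exported proteins and for fusions that mislocalize, distort cells or fail to segregate. Broad abundance rankings can be left uncorrected.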